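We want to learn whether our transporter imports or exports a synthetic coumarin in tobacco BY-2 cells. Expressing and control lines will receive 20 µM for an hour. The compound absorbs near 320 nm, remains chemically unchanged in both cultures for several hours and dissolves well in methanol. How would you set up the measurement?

Tracking a single molecular form can fail when the target also exists in others, as when antibodies stain a free viral subunit but inexplicably miss its probable precursor. With fraxetin, rapid glycosylation lets an exporter raise the free compound while depleting the larger conjugated pool, so conjugates must be counted too. That reversal requires metabolism, however, and your compound stays intact. The parent is the total.

Use ordinary HPLC for the parent. Match cell density and induction, filter, and freeze cells and medium promptly. Measure the moles in each and calculate the cells' share. A smaller share than in controls supports export, and a larger one supports import.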